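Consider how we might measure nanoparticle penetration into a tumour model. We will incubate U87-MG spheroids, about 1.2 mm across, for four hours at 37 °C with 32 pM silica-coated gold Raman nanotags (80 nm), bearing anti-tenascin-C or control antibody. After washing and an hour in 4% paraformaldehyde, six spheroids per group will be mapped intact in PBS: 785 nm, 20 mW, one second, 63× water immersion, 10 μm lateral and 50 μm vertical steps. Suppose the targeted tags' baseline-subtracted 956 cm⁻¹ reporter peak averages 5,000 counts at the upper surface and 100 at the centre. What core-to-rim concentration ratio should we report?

Dividing 100 by 5,000 gives me 0.02, but if that proved wrong despite good controls, where would I look? I would suspect the assumption that a tag gives equal counts at every depth. The control antibody cannot test this, because its signal crosses the same tissue.

The centre lies under 600 μm of fixed, uncleared cells. Scattering lengths at 785 nm are roughly 100 μm, so the focus degrades badly going in, and Raman light scatters again coming out. Explaining the entire fiftyfold drop takes only a sevenfold loss each way, which is quite plausible here. Even uniformly distributed tags could give these counts.

I do expect 80 nm particles to penetrate poorly in four hours, which makes the number deceptively believable. Yet the 100 counts could also be stray signal from the bright shell above an empty core, so I can't even treat 0.02 as a bound.

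I would report no concentration ratio from these maps, only an uncorrected signal ratio of 0.02. To get concentrations, I would cryosection through the equator and map core and rim at the same section thickness and optical depth, using untreated sections to set the detection limit.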